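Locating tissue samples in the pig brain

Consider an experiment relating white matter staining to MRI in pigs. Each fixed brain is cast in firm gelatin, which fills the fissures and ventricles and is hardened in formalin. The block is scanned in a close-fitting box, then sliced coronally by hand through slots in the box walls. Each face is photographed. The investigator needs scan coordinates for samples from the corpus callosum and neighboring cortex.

The choice of model depends on what could move between scanning and cutting. In an unsupported brain, the fissure can open or close and the hemispheres probably slide front to back. Each side then needs its own registration, blended at the midline. Here, hardened gelatin and the box hold both sides in their scanned positions, so the ordinary fit of one surface per face is suitable.

Use a whole-brain mask and a grayscale photograph downsampled to MRI resolution. Score alignment by the summed distance between modality independent neighborhood descriptors, which record how each pixel resembles those around it. Find the best rigid pose, then fit a 3D affine transformation. Next, adjust about 32 control points within the plane, interpolating with Gaussian radial basis functions. Finally, optimize their in-plane and depth displacements together to capture any wandering of the blade.

Inspect the gray-white boundary after every stage, and measure error at landmarks that played no part in fitting. When both sides and the midline agree, read off the sample coordinates.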